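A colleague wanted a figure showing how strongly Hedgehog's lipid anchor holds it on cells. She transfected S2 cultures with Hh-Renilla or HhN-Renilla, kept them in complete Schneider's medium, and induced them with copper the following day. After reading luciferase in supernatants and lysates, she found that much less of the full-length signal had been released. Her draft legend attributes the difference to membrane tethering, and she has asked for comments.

The legend assumes that the protein in the lysate is anchored, yet much of it may be uncleaved precursor in the endoplasmic reticulum. Cleavage uses cholesterol as a reactant, fly cells cannot make any, and complete medium can fall short during overexpression.

I would repeat the experiment with water-dispersible cholesterol in both cultures. Add 4 µL of 250× stock per mL once transfection is complete, maintain it for five days, and include it in the induction medium. Run 0, 0.5× and 2× alongside, plus carrier alone. A shortage will show as improved cleavage and release of full-length Hh, with no gain for HhN.

Probe lysates for the signalling domain and divide the 56 kDa band by the sum of the 56 and 80 kDa bands. Use the lowest harmless dose at which this fraction plateaus, and report both values. If half remains precursor, medium/lysate understates release about twofold, assuming equal brightness and no precursor secretion.

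Even then, the legend should not claim to measure anchor strength, since the two constructs traffic differently.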